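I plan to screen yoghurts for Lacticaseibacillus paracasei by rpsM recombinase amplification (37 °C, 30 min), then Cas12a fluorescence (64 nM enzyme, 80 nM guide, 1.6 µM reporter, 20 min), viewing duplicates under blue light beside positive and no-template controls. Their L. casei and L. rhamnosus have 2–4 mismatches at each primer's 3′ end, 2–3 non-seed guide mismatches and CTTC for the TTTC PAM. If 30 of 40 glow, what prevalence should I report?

The count represents L. paracasei only if its close relatives stay dark, which positive and no-template controls do not test. Cross-reaction deserves consideration because recombinase amplification tolerates scattered mismatches, Cas12a can use CTTC weakly, and non-seed guide mismatches often leave some activity.

Here, however, the primer mismatches are clustered at the 3′ ends, where they most hinder extension, and both primers are affected. A relative at roughly 10⁷–10⁸ cells per gram might supply 10⁴–10⁶ genomes per reaction, whereas visible fluorescence within 20 minutes needs roughly 10⁹–10¹⁰ well-matched targets. Substantial amplification is therefore essential. Rare misprimed products would acquire matching primer sites and then amplify normally, but they would start late and retain both the poor PAM and the guide mismatches. They would still have to cleave an appreciable share of the 1.6 µM reporter. Any one barrier could leak, but together they make it unlikely that relatives explain the glowing tubes. Testing their DNA once at a realistic high load would document that margin.

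The other consideration is that DNA from dead cells also amplifies. This would matter for a claim about live probiotics, particularly in heat-treated products, but it does not undermine a screen for the species' presence.

Provided the duplicates agree and the controls behave, the report should state that L. paracasei DNA was detected in 30 of 40 yoghurts, a prevalence of 75% among the sampled products (95% Wilson interval about 60–86%). No adjustment for L. casei or L. rhamnosus is warranted on these facts, and the other ten should be described as not detected.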